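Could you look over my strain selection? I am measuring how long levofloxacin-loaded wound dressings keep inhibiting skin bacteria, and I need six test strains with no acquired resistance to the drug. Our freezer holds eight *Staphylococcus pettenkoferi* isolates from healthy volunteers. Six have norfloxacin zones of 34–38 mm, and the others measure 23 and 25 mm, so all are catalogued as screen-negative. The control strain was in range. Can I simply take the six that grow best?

Measure levofloxacin minimum inhibitory concentrations (MICs) before choosing, starting with the isolates at 23 and 25 mm. Your other six sit around 36 mm, as this species normally does. Those two have lost over 10 mm and fall where resistant isolates can lie. The catalogue calls them negative only because the 17 mm cutoff serves the whole genus, and your control cannot show whether it suits this species. A resistant strain could make a working dressing look exhausted.

Run broth microdilution and exclude anything above 1 mg/L, the resistance breakpoint in EUCAST version 15. Confirm such results with a gradient strip, then correct the catalogue. Do not relabel either isolate from its diameter alone, because a reduced zone does not prove resistance.

With only eight isolates, I would test them all and plot MIC against zone. Evidence for this species is sparse, and the working rule of testing below about 30 mm has not been validated. If MICs are unavailable, mark the two as "not determined" and use the other six provisionally.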